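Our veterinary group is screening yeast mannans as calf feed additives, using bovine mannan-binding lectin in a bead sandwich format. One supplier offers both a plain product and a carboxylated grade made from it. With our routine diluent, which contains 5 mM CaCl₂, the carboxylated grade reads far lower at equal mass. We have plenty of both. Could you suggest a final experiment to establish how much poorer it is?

Run full dilutions of both grades at 5, 30 and 100 mM calcium, including washes and detection. Human lectin can underread carboxylated mannan at 5 mM, however large the calcium surplus, with incomplete recovery from 30 mM upward. Whether yours does must be measured.

For each buffer, find the concentrations producing matching blank-subtracted signals below saturation, then divide carboxylated by plain. Extend the series until this ratio stabilizes, and compare where it first does. That is the deficit calcium cannot repair. For physiological relevance, also test near 1.2 mM free calcium.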